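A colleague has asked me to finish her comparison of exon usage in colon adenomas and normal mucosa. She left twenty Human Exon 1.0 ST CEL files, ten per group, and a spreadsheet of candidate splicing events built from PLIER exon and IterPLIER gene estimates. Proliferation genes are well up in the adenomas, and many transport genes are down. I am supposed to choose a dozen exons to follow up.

I should not choose from that spreadsheet. Its gene estimates probably overshoot its exon estimates, as IterPLIER tends to do against PLIER. With SI = ΔE − ΔG, the proliferation genes would collect false skipping calls and the transport genes false inclusion calls. Taking only the smallest p-values would preserve the problem.

The real fix is to rebuild both levels with RMA. I will run `apt-probeset-summarize -a rma` on core probesets (`-s`) and again on core meta-probesets (`-m`), leaving the log2 output untransformed. The exon run also gets `-a dabg` with antigenomic probes. Present will mean p < 0.05 in at least five of a group's ten samples. I will retain uniquely hybridizing exons present in either group, in genes with at least half their exons present in both, and test per-sample exon minus gene signal.

Then I will graph SI against ΔG for her version and mine. I expect hers to slope downward, and mine should be flat before I pick anything. The chosen dozen remain candidates until RT-PCR confirms them.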